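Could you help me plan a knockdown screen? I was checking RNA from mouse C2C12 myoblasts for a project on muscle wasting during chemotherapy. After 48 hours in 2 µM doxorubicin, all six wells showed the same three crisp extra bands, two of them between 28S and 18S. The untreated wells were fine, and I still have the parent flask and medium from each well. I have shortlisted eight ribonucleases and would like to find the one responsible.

Hold the screen and test that medium and flask for Mycoplasma by PCR. Doxorubicin typically smears rRNA in clean cells, and infection can substitute crisp bands. Six wells from one flask would share an infection, and normal untreated RNA cannot exclude it.

If the test is positive, repeat the treatment in clean myoblasts, or cured and retested ones. A shift to smearing implicates infection. This effect isn't established for myoblasts, and apoptosis also makes discrete fragments, so let the check decide. Start your knockdowns only if verified clean cells still give the bands.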